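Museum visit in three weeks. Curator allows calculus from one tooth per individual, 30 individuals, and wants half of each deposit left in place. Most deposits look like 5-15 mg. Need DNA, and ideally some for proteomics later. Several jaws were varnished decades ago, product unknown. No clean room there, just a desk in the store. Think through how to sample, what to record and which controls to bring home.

A desk is fine with careful handling. Your half will be about 2.5-7.5 mg, usually enough for DNA, so give that priority and reserve protein material only where you get over about 5 mg.

1. Before going, ask for conservation records and agree whether you can substitute teeth. Pack pre-weighed, labelled low-bind tubes, foil, sterile blades or scalers, masks, bleach and a UV torch.
2. Choose the largest unvarnished deposit. UV often reveals coatings, although no fluorescence doesn't prove absence. If varnish is unavoidable, skip solvents and tube the coated material separately.
3. Bleach the desk and use fresh foil and gloves per individual. Wear nitrile and avoid latex and wool, which add proteins. Clean reused tools with bleach, then water and ethanol, and dry them.
4. Photograph with a scale before and after. Lever the calculus into a foil boat, cupping it because flakes jump. Store it dry and weigh at home.
5. Record accession number, tooth, surface, position above or below the gumline, dental disease, coating, operator and sampling order.
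6. Bring home an opened empty tube per session, desk and box swabs, any adhering soil and, with permission, a varnish scraping and a little bone for background. Old coatings can contain animal glue, which matters for proteomics.

Back home, trial a few samples first, including a varnished one. For the smallest, consider a combined DNA and protein extraction, accepting some DNA loss.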